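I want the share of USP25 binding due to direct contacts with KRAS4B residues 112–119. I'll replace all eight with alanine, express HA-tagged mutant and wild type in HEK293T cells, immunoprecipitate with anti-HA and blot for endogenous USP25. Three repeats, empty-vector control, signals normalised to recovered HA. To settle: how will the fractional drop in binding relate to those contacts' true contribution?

The USP25 band reports how much enzyme stays with the HA-tagged protein through lysis and washing. It responds to direct contacts, but also to KRAS folding, nucleotide state and localisation. Reading its loss as a contact contribution requires the rest of KRAS to remain intact.

Residues 112–119 are VLVGNKCD. The first few form a buried strand of the central sheet, while N116, K117 and D119 belong to the NKxD motif that holds the guanine base. Even single substitutions at K117 or D119 greatly weaken nucleotide binding. Replacing all eight removes both core packing and nucleotide anchoring, so a poorly folded, largely nucleotide-free protein is the likely product.

Normalising to recovered HA corrects for quantity, but the tag is captured whether or not KRAS is folded. Empty vector controls only for background. If USP25 never touched these residues and bound another folded surface, binding could still disappear. Conversely, a misfolded, ubiquitinated mutant might attract some USP25 and mask a loss.

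The fractional drop will therefore most likely overstate the direct contribution, possibly approaching 100% when the true share is zero, and it is not even a secure upper bound. A better test uses single substitutions at exposed positions, such as C118 and neighbouring surface residues, with nucleotide loading, thermal stability and RAF binding confirmed before USP25 affinity is measured using purified proteins. Crosslinking or a structure would be needed to establish direct contact.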